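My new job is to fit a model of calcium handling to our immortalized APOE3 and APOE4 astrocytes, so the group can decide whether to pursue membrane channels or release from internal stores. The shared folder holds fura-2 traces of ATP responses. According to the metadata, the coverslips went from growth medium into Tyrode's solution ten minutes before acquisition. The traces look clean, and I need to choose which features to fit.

I should fit new traces recorded in 10% fetal bovine serum, and label the existing ones as serum withdrawal. A few minutes without serum boosts both calcium entry and store release in APOE3 cells, while APOE4 barely changes. Those are the very fluxes I am estimating. Peaks that would differ about 2.5-fold become equal, so my reference parameters would describe a response to the bath.

I will request 20-30 minutes in serum medium after loading, then a baseline at 37°C and 100 µM ATP, with the same serum lot in the perfusate and agonist. Parallel coverslips should get five minutes without serum, with or without five minutes back in it, across at least three passages.

From background-corrected F340/F380, I will fit rest, peak rise and the fraction remaining at 20 seconds, allowing a genotype-by-medium interaction. Slower APOE4 decay survives in saline, so the old traces alone could steer me toward clearance.

Only one pair of lines supports this effect. I will confirm reversal, and try a second lot, before recommending a target.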